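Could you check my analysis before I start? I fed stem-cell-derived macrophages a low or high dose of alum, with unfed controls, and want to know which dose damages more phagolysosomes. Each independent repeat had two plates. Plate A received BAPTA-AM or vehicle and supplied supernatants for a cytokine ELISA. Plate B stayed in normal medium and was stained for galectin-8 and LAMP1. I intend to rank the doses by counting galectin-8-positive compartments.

Go ahead with galectin-8. It can mislead when the imaged cells contain a fast calcium chelator, because its recruitment may fail even though damage continues. That would call for galectin-3 as the damage marker. Your BAPTA-AM went only into the ELISA plate, so it cannot have affected these images.

On plate B, count positive compartments per cell using fixed detection settings, and check that the response is not saturated. Subtract the unfed mean from each dose's mean, then compare the doses, paired by independent repeat.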